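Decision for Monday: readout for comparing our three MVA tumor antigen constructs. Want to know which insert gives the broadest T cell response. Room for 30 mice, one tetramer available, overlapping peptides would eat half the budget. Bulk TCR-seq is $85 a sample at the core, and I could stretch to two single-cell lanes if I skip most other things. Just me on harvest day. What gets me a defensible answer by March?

Buy the overlapping peptides and run IFN-gamma ELISpot on splenocytes. Breadth means how many epitopes are recognized, and peptides are the only option here that measures it directly. One tetramer reports one epitope, while bulk and single-cell TCR sequencing won't by themselves separate insert responses from the large response to MVA.

I'd use eight mice per construct and six with empty MVA, all of one strain and sex. Unless you have an established regimen, give 10 million PFU intramuscularly on days 0 and 21, and harvest on day 28. Titer the stocks side by side and confirm insert expression first. Split the study into three staggered cohorts of ten, with every group represented in each, so that you can manage harvests alone.

Order 15-mers overlapping by 11 on Monday, since synthesis often takes four to six weeks. Cover everything the inserts encode, buying shared sequences only once, and get individual peptides so you can retest hits. Make pools of about ten consecutive peptides, and test 250,000 cells per well in duplicate at 1 to 2 micrograms per mL of each peptide. Include DMSO, ConA and a known MVA epitope for your strain, which checks that vaccination worked.

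Keep mice separate and define a positive beforehand, for example at least 50 spots per million and three times background, with empty-vector mice negative. Compare positive pools per mouse, with total spots as a secondary endpoint. Freeze spare splenocytes to resolve positive pools, counting adjacent overlapping hits as one epitope. Inbred mice may recognize only a few, so agree now that magnitude breaks a tie.

If the quote is too high, ask for crude screening peptides and confirm hits with purified ones. Spend anything left on intracellular cytokine staining to assign hits to CD4 or CD8 cells. Single-cell sequencing becomes worthwhile later, if you want paired receptors from the winner.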